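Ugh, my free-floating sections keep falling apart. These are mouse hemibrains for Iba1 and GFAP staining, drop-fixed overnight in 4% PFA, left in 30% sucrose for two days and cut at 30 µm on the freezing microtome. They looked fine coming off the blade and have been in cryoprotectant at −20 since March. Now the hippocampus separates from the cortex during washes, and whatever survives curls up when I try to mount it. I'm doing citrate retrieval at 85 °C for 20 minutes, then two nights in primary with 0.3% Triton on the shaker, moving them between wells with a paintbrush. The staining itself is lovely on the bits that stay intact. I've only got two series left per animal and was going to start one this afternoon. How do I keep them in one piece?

Skip the citrate retrieval. Heating lightly fixed, free-floating sections is the likeliest cause of both the breakage and the curling, and the usual Iba1 and GFAP antibodies generally work without it. Overnight drop fixation can also leave the centre soft, and the hippocampus is only loosely attached at some levels.

Before committing a series, try this on two or three sections:

- Rinse out the cryoprotectant, post-fix in 4% PFA for 20 to 30 minutes at room temperature, and wash well.
- Use mesh inserts, or leave the sections in one well and pipette the solutions off, so the brush rarely touches them.
- Reduce Triton to 0.1 to 0.2% and incubate in primary for one night at 4 °C with barely any rocking.
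- Mount from a dish of PBS by floating each section onto a submerged charged slide.

Run a section or two with retrieval alongside. You'll see today whether heat does the damage, and tomorrow whether the staining holds without it.

If they tear even unheated, or you do need retrieval, mount them first on charged or gelatin-coated slides, dry overnight and stain on the slide, keeping two nights in primary for penetration. Use charged slides if you're heating. Iba1 and GFAP antibodies from different hosts can share one fluorescent series, leaving your last in reserve.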